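How much does a borrowed modification really change? A published deletion of a flexible loop in a DNA polymerase can take with it a hinge residue that touches the DNA. Activity collapses and the loop seems essential, yet restoring that single residue restores activity.

Similarly, immunologists deplete Sec22b to interrupt one supply route inside dendritic cells. A class of endosomes that assists antigen presentation can dwindle too, possibly through misrouting, while standard markers look normal. Both tools come with a description narrower than their effects.

**Exercise**

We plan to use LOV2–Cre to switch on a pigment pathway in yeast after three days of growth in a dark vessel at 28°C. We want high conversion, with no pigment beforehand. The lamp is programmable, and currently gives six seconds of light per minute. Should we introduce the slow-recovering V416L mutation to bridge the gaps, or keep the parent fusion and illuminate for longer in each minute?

**Solution**

The first option edits a component to adjust one behaviour while relying on another to stay put. Where both depend on the same structure, that reliance is risky. V416L is the counterpart of the deletion or depletion, and dark restraint of Cre is the counterpart of the hinge or endosomes. The residue may help stabilise the caged fold, though this is untested. Cells that excised early would make pigment ahead of schedule, and the lamp would be credited with their conversion.

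Keep the parent and try 30 seconds of light per minute, holding the temperature steady. Mutations that retune LOV2 recovery can increase dark activity, as V416L does in this fusion, and even sound variants may shift deactivation much less than isolated-domain values promise. Unlike the hinge, the faulty part cannot simply be put back, since it is the very residue you wanted to change. Findings vary among laboratories, so if you still need a mutant, check several against the parent, with and without light, over the full three days.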